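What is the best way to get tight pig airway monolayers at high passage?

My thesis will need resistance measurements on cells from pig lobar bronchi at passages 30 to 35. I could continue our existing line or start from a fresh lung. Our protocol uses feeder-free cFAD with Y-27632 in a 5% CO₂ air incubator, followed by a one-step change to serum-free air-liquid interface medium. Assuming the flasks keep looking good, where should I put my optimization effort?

Most people would passage as usual and then adjust the conditions on the inserts. That can waste months, because the outcome may already be settled. By about passage 30 in an air incubator, these cells can retain normal growth, shape and p63 while losing the ability to sustain an epithelium. They cover the membrane, then disintegrate within two weeks or so of air exposure. Neither Y-27632 nor reduced oxygen at that point rescues them. The mechanism and the passage of onset are both still open.

Begin by finding out what your existing line can do.

1. Seed late-passage cells alongside an early vial from the same donor.
2. Differentiate each at ambient oxygen, both with and without Y-27632.
3. Log detachment and resistance for 21 days, and look for cilia and mucins.
4. If the cells stay intact and differentiate at the passage you need, keep your protocol. If both ages fail, work on the differentiation step. If only the older cells fail, retire them and return to early stocks.

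For a fresh lung, put your effort into the oxygen level during expansion.

1. Plate the isolate on collagen I at 10 µg/cm² in cFAD (75:25 DMEM:F12, 10% fetal bovine serum and the cFAD supplements) containing 10 µM Y-27632.
2. Incubate at 2% O₂, 5% CO₂ and 37 °C from that first plating. You will need a tri-gas incubator, but your splitting schedule should barely change.
3. Move to ambient oxygen for differentiation and continue the 10 µM Y-27632, since gaps generally open without it.
4. Verify function at your thesis passages. Expect tight, ciliated layers with less mucin than early cultures have.

The benefit is known with PneumaCult ALI, so carry an ambient flask in parallel if your medium differs. Start any new long expansion at 2% O₂, and if you have no access to that, bank plenty of early vials and plan the thesis around low passages.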